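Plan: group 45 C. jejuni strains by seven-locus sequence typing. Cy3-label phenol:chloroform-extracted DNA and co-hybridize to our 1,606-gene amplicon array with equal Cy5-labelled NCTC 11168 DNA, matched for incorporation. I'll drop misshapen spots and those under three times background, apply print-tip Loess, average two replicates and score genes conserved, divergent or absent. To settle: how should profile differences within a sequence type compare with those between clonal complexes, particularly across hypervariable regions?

A misleading result with clean spots and agreeing replicates would most plausibly arise when ratios become gene calls. Partial sequence divergence or cross-hybridization can reproducibly put a gene on the wrong side of a threshold, creating false patchiness. However, strains carrying the same sequence should generally receive the same call, and long amplicons tolerate minor substitutions. Errors should mainly affect borderline genes, especially the distinction between divergent and absent. They are unlikely to generate differences across dozens of genes concentrated in particular loci, although an isolated call deserves PCR confirmation before being interpreted.

The array also cannot see genes missing from NCTC 11168. Two strains with different replacement capsule genes may therefore look alike. This understates diversity but is unlikely to reverse the overall comparison.

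Profiles should thus differ considerably less within a sequence type than between clonal complexes. They need not be identical, because C. jejuni recombines readily and seven housekeeping loci do not fix the remaining genome. Differences within a type should concentrate in hypervariable regions, including the lipooligosaccharide, capsule, flagellar modification and restriction-modification loci. Real mosaic patterns are expected there, occasionally rivalling differences between complexes at an individual locus.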